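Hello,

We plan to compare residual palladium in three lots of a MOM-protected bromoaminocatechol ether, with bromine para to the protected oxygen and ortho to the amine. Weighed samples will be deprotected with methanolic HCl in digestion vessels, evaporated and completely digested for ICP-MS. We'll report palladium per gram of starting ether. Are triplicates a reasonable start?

Hello,

A reactive step ahead of a measurement can create unintended forms, which matters if the measurement distinguishes them. HCl may well debrominate your electron-rich ring or swap its bromine for chlorine. Someone wanting the pure phenol would generate HBr from acetyl bromide in methanol and isolate the hydrobromide.

You, however, destroy every organic form in the same vessel, and divide by a weight taken beforehand. Whichever halogen the ring carries, neither the palladium nor that weight changes.

Keep the methanolic HCl. Run three independently weighed samples per lot, with your normal digestion blanks and calibration, and compare the lot means against the scatter among replicates.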